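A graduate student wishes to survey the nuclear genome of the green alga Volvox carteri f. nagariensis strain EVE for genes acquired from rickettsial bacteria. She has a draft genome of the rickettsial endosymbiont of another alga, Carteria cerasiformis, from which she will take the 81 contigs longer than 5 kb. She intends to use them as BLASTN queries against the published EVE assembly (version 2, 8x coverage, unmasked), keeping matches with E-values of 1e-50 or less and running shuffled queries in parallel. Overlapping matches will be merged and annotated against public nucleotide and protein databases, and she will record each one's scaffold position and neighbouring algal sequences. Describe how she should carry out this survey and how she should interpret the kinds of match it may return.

Let's follow a piece of rickettsial DNA. It escapes from an endosymbiont, enters a reproductive cell's nucleus and joins a chromosome. Over generations it usually gathers substitutions, frameshifts and transposons. At our stringent cutoff, BLASTN will mainly find it while it is still fairly young or well conserved.

Could it instead have arrived during DNA extraction and been assembled in by mistake? We would expect contamination mostly to produce separate, wholly bacterial scaffolds with intact genes and unusual depth. Mimicking an internal insertion takes two false joins, which is unlikely in continuous sequence at 8x coverage, though easier across gaps. Her record of positions and neighbours addresses this.

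We also have sequences that resemble the query through ancient ancestry. Mitochondrial and plastid rRNA genes, their nuclear copies, and conserved genes such as chaperones can pass 1e-50. Shuffled queries won't reveal these, but her database annotation should, because their closest relatives will be organellar or algal.

So we run the search as planned, merge overlaps and classify each locus. Matches closest to algal or organellar genes are set aside as ordinary homology. Rickettsia-like matches on isolated scaffolds or bounded by gaps remain unresolved. Those closest to rickettsiae and continuously flanked by algal sequence are probable transfers, especially if decayed, and we confirm them with gene trees and junction-spanning reads or PCR. They show acquisition, but neither function nor current infection. The count is a minimum, since diverged transfers and genes missing from the 81 contigs will escape detection.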